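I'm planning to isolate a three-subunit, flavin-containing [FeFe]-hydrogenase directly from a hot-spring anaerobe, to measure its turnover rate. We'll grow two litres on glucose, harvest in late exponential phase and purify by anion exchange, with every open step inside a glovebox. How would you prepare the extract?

Oxygen is the usual fear, but your glovebox takes care of that.

What remains is that you must break a cell envelope while sparing an assembly of subunits and cofactors. Such assemblies can stop working yet still purify, and the damage then passes for a natural property. In your case, the turnover rate would come out too low.

A related four-subunit hydrogenase made in E. coli emerges nearly inactive from B-PER detergent lysis, but active from sonication with DTT and FMN. The reason is unknown, and some single-subunit hydrogenases tolerate detergent, so for yours this is only a suspicion.

Start with pulsed sonication below 10 °C, in anaerobic buffer containing 1 mM DTT and 2 mM FMN. If you'd prefer chemical lysis, first divide one pellet between the methods, match the additives, and compare activity per milligram before and after the column. A harmless detergent should give similar values to sonication. Also try the buffer with and without fresh dithionite, since some hydrogenases reportedly fade faster without it even under strictly anaerobic handling.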